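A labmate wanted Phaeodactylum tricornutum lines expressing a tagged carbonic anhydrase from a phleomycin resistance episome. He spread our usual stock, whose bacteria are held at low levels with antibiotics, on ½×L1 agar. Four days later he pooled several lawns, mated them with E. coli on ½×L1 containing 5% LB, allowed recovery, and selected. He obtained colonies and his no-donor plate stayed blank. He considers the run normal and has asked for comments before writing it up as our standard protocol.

The run worked, but the protocol should specify the LB agar for growth as well as mating. Plain mineral plates look sensible because diatoms photosynthesise and broth could feed contaminants. Yet they yield only about half as many diatoms, and those give about half as many exconjugants even after the density is adjusted. A low bacterial load like ours does not justify that loss. I would write the steps as follows.

1. Autoclave 10 g agar with 450 mL water. Once it reaches 50°C, mix in 500 mL sterile L1 and 50 mL LB, and pour both sets of plates.
2. Grow the diatoms on this agar under lights at 18°C for four days. Examine them for bacterial overgrowth, then suspend them at 5 × 10⁸ cells/mL.
3. Take 50 mL of donor to an OD600 of 0.8–1.0, pellet it, and resuspend in 600 µL SOC. The episome should carry CEN6 and ARSH4 side by side, ideally with only the adjoining 100–300 bp of HIS3.
4. Combine 200 µL of each suspension, spread, and keep dark at 30°C for 90 minutes.
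5. Return the plates to growth conditions for two days. Stopping at one day sacrifices about two thirds of the colonies, although some of those may be siblings.
6. Select for 7–10 days on ½×L1 agar with 20 µg/mL phleomycin. Keep the no-donor control and add a vector without the maintenance region, which should give at least a hundredfold fewer colonies.
7. Passage the clones, check for surviving donors on LB at 37°C, and confirm the episome by transforming extracted DNA into E. coli.

Support for the LB effect comes from a single strain, and its cause is unsettled. He can confirm it by mating equal cell numbers from both agars. If our stock ever becomes heavily contaminated, we should reduce the bacteria and repeat that check.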